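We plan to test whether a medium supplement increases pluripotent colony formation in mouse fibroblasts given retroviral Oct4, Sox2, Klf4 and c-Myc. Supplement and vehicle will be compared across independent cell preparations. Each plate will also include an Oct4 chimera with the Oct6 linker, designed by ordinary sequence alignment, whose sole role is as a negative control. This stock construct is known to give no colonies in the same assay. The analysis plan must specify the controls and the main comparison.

**Controls.** The stock chimera will be used unchanged. Its exact boundary would matter if we were drawing conclusions about the linker, because alignment-based swaps can import an arginine from Oct6's neighboring basic motif and essentially inactivate a partly active protein. Our control only has to give no colonies in this assay, which it is known to do. Whether the linker or a stray arginine is responsible has no bearing on the supplement comparison. We will identify it by plasmid number and make no claim about why it is inactive.

**Scoring.** Colonies will be counted on one fixed day, using a pluripotency marker, by someone unaware of treatment. Negative-control wells will be included under both media conditions and reported separately to show background.

**Main comparison.** For each cell preparation, we will divide colonies per cell plated with supplement by colonies per cell plated with vehicle, using the wild-type Oct4 wells. We will report the geometric mean of those ratios with a confidence interval, treating preparations as replicates. The study will proceed with the existing control plasmid.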